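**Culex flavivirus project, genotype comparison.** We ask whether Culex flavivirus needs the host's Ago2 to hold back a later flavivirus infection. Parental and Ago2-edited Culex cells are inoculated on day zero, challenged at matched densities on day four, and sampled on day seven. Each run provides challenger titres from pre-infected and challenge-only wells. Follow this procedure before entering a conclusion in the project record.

1. Measure viability through day seven in both lines given Culex flavivirus alone. Combine microscopy with MTT, calculating 100 × infected signal / mock signal for each line. Cells without RNA interference can deteriorate after challenge, despite matched densities and agreeing challenge-only titres.
2. Make no claim about Ago2, including "not required", unless both lines stay comparably healthy. Dying cells produce little challenger and can mask the loss of genuine exclusion.
3. Enter log10(challenge-only titre / pre-infected titre) beside each viability value. Where deeper suppression accompanies poorer health, write "probably cytopathic, gene role unresolved".
4. Add an unrelated challenger, because suppression seen only in damaged wells suggests a nonspecific cause.
5. Try persistent infections, allowing 10–30 passages for normal growth and stable titres. Knockouts may die, and recovered cultures make less virus, so this does not isolate damage.
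6. Base the main findings on parental cells, which are likelier to stay healthy. Evidence from other systems is sparse, so establish the extent of damage here.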